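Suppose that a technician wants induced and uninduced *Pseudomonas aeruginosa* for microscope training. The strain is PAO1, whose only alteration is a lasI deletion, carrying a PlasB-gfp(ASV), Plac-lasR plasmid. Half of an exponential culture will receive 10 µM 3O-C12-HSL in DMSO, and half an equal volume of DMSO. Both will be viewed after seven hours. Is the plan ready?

A solvent effect cannot explain any difference, because both halves receive the same amount. More interesting is the receptor gene driven by another species' promoter. Such an arrangement may express too little, disabling any circuit that depends on it. In *P. aeruginosa*, Plac-lasR can contribute no detectable activity, probably for this reason, leaving a lasR mutant dark even in abundant signal. The evidence is mixed, so anyone using a lasR-deleted host should first check that the plasmid restores the response.

For that failure to occur, however, the cassette must be the cell's sole source of receptor. Here only lasI has been removed. The cells cannot make the signal, but they still make LasR from their chromosome, whether or not the plasmid adds any.

The plan is therefore ready. The technician should split the culture, add signal and solvent, and view the cells at seven hours.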